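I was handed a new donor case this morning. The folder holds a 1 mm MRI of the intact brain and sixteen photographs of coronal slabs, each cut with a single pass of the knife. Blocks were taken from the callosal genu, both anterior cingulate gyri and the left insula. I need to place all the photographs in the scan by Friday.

A quick bilateral fit could put my genu and cingulate blocks at the wrong depth. Even one clean pass may have met hemispheres that had splayed and slid.

I'll therefore mask each side in 3D and fit twice. Both fits will close with sparse displacements optimized within and through the plane together. I won't cap depth at 3 mm when I might need 6 or 7.

Then I'll crossfade over the midline with T = wT_left + (1 − w)T_right, taking w from one to zero. That step lacks quantitative validation, so I'll reserve landmarks for measuring my error.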